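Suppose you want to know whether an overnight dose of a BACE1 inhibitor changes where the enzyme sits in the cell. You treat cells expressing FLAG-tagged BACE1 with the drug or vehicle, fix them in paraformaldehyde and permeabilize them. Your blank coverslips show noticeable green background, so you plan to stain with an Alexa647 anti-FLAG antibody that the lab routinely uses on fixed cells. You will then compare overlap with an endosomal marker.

The usual approach is to pick the dye with the least background, and its flaw is that it ignores binding. That matters when the dye is attached to a small inhibitor, where it becomes part of the ligand and can weaken it enough to lose fixed-cell staining.

Your inhibitor, however, carries no dye. Alexa647 rides on a large antibody that already recognizes its tag after fixation, so choosing by background is right. Stain as planned, include cells without the tag, and compare drug with vehicle at matched settings.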